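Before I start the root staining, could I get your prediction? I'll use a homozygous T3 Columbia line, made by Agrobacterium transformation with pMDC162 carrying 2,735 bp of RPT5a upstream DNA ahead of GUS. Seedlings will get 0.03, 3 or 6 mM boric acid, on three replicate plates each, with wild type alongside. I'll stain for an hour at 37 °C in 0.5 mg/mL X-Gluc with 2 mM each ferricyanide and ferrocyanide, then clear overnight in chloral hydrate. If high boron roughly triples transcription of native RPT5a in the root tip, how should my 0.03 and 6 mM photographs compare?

I'm comparing one insertion with itself, so what differs besides boron? Neighbouring DNA could alter this line's baseline or pattern, but a constant influence is shared across treatments. To reverse or erase the response, the site would need to silence the reporter or override 2.7 kb of promoter. That is possible but not the likely case, and an independent line would check it.

Next I wonder whether the stain could hide a threefold change. A proteasome promoter should already be active in the meristem, and prolonged staining could turn both tips solid blue. One hour is short, however, and 2 mM ferricyanide and ferrocyanide restrain the reaction and keep the product local. The indigo survives clearing.

Finally, 6 mM boric acid will stunt roots and shorten the meristem, which doesn't cancel between treatments. That changes the shape of the stained zone, but is unlikely to offset tripled transcription in living tips.

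I expect visibly darker blue root tips at 6 mM than at 0.03 mM, probably on shorter roots with a more compact stained zone. The 0.03 mM tips should be lighter blue and wild type unstained. The photographs will show the direction of the change, but won't measure it as threefold.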